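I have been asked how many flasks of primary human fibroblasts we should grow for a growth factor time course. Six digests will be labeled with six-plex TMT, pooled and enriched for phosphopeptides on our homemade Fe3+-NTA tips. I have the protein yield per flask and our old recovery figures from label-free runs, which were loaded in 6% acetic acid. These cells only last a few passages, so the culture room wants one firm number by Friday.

Those recovery figures come from unlabeled peptides, but ours will reach the tip carrying TMT. The tag leaves phosphates untouched, yet labeled phosphopeptides tend to run through Fe3+-NTA, even in 6% acetic acid, and through TiO2 too. If I budget from the old figures, we could run short, and the reporter ratios would never warn me because all channels are lost together.

I should load in 0.5% acetic acid, near pH 3, without acetonitrile. I have no universal recovery figure to borrow, so I need a labeled pilot from spare digest.

I will split it between the old and mild buffers, then dry, desalt and re-enrich each half's flow-through and washes in the mild one. If E and F are a peptide's areas in the first and second eluates, E/(E+F) estimates recovery. That ignores whatever never binds, so for the budget I will compare TMT-labeled standards added before and after enrichment.

Our required input is the usual input times unlabeled recovery divided by labeled recovery. Dividing that by the yield per flask gives me Friday's number.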